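Why test a blocker where its target is missing? Honey shows the reason. Catalase is added to remove its peroxide, and the antibacterial activity lost is called peroxide's share. Yet catalase can also weaken methylglyoxal, another of honey's antibacterials, given on its own. Only that separate test reveals that the subtraction contains more than one effect.

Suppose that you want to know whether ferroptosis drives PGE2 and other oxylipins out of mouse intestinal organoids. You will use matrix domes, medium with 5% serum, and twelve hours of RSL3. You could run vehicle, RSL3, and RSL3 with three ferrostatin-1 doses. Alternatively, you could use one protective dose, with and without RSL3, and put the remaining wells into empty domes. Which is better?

A dose series never shows the blocker acting alone, and an unintended action can grow with dose just as smoothly as the intended one. Where catalase has methylglyoxal, ferrostatin-1 has routine prostaglandin release, which it can depress in healthy fibroblasts, possibly by limiting lipid peroxides. If organoids respond similarly, reaching vehicle levels would overstate the role of ferroptosis. The second layout lets you find out.

1. Run vehicle (V), RSL3 (I), ferrostatin-1 (F), both drugs (IF) and cell-free domes in medium (M), matching serum and time.
2. Compare F with V to measure basal suppression, checking that F is above the quantification limit.
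3. Compare IF/F with I/V. Accept rescue when IF/F is near one and clearly smaller. Report similar ratios as unresolved.
4. Claim net release only when I exceeds both V and M, since dying cells may merely stop consuming the medium's oxylipins.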